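A fly receptor called Domeless still catches its ligand after its inner signalling region is cut off. I've been reading that knocking the receptor down in half a developing wing lets excess ligand stimulate the other half, whereas the truncated version soaks it up. So a protein that can't work may still bind, and that changes the outcome.

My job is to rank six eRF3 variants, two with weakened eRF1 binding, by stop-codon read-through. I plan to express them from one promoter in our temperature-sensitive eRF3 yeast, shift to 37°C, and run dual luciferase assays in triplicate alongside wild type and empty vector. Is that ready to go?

I too would be inactivating something without taking away its grip. Host eRF3 could soak up eRF1 as the receptor does ligand. The two weak binders would compete badly, show inflated read-through and rank too low. In the fly the trap is useful, but I need mine gone. Competition is only the probable explanation in yeast, and reports conflict, so I must check my own strain.

The plan isn't ready, because neither matched expression nor empty vector excludes a lingering competitor. I'll put the same plasmids into a doxycycline shut-off host, verify loss of resident eRF3 on a blot that tells it from the variants, and measure read-through in both hosts at 37°C. Improvement confined to the weak binders would point to competition. Good performers go in too, since a resident protein can mask defects if it assembles with itself. I'll take the ranking from the depleted host.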